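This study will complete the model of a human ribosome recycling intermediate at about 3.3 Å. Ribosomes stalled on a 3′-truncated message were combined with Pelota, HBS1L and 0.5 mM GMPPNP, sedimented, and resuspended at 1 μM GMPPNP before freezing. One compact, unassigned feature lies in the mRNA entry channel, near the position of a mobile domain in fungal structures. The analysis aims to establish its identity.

Candidates will be ranked using assembly concentrations, because nucleotide may persist in an unoccupied RNA channel after sedimentation and dilution. Relying on the final buffer and fungal structures would favor an unwarranted functional interpretation. If the feature is disconnected and matches a reference nucleotide in size, we will fit GMPPNP first, assessing stacking, phosphate contacts and half-map agreement. Protein will take priority only for domain-sized or chain-connected density. A supported fit will be reported as probably arising from reconstitution at 0.5 mM. Because such retention is poorly established, a reagent-substitution control will follow.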